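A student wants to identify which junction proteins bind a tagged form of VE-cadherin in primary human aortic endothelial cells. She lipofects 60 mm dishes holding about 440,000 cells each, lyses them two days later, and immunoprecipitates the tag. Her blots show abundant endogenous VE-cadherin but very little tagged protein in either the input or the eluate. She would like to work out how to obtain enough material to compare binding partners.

The bait is already scarce in the input, so expression fails before the pulldown begins. Reason backward from that band.

1. Roughly, protein recovered = cells × fraction receiving plasmid × output per recipient.
2. Delivered DNA also appears to activate cGAS–STING and TBK1/IKKε, reducing output. Adding plasmid can thus raise one factor while lowering another. Hold it at 2.5 µg per million cells: 0.44 × 2.5 = 1.1 µg per dish.
3. Sensing begins with delivery, so add the TBK1/IKKε inhibitor MRT67307, at 5 µM in complete medium, immediately before lipofection.
4. Lingering complexes kill cells, so rinse at 4 hours. Internalized DNA remains, so **restore 5 µM inhibitor until 24 hours**.
5. Expression outlasts treatment, while the drug could disturb signaling. Therefore, wash it out and lyse at 48 hours.

Expect approximately four to five times more bait, and confirm this against an uninhibited dish. The mechanism is inferred, and blots cannot separate more recipients from greater output. Stain for junctional localization, and give the empty-vector pulldown the same treatment.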